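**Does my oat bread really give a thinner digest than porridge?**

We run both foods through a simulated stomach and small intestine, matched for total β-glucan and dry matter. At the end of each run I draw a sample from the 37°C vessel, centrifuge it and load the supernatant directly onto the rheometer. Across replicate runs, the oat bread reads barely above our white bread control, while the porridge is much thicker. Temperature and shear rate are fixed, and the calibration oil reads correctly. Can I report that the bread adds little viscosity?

**Best answer**

Yes, you can. A β-glucan sample that reads like its control deserves suspicion when the digest has been stored frozen. Freezing probably clumps the polymer, and a mild thaw can leave almost none of its thickening visible. In that situation you would measure each supernatant with and without 10 minutes of heating at 80°C, including the controls because they thicken as well.

Your digests travel from vessel to centrifuge to rheometer, so there is no storage loss to recover. The unheated readings answer your question, and heating would move the samples away from the conditions you set out to simulate.

Compare the foods as usual, with independent digestion runs as your replicates, and take logs if the spread grows with the mean. State the measurement temperature and shear rate. Word the conclusion as little added viscosity in the liquid phase under these digestion conditions, since centrifugation removes any contribution from insoluble particles. Equal total β-glucan need not give equal viscosity, because chain length and the amount dissolved both matter.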